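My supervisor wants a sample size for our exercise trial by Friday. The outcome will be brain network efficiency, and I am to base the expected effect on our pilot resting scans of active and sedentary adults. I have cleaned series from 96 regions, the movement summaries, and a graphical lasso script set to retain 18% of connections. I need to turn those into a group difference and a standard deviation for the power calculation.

A rushed calculation could size the trial around a difference in head movement. At 18%, I am within graphical lasso's motion-sensitive range of about 5–25%; that sensitivity subsides only with more edges. Tacking on the brain-wide average as series 97 would not help, whereas subtracting its fitted contribution first should. I will fit region = intercept + slope × average, then estimate networks from what remains. This benefit is not widely confirmed, and regression can distort group gaps, so I will compare efficiency's correlation with displacement, and the required enrollment, with and without it.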